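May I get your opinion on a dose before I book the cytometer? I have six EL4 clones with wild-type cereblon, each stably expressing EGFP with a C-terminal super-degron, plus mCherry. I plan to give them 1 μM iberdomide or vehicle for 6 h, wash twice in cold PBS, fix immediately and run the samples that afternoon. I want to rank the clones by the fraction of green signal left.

The customary choice is 1 μM, and its weakness appears when washed cells go back into culture. Their EGFP starts returning at 3 h and then recedes at 6 h, which is why recovery experiments with this reporter call for about 10 nM. Your cells go straight from the wash into fixative, so they have no recovery period in which that could happen. Your dose suits the question and should leave somewhere around 5–10% of the signal.

1. Seed the clones at equal density, and match the solvent concentration between drug and vehicle wells.
2. At 6 h, wash and fix every sample with the same timing, including parental EL4 cells for background.
3. Gate on intact single cells and record both colors at unchanged settings. Check mCherry separately for general shifts in expression.
4. Subtract the parental green median from each sample, then divide each clone's treated value by its own vehicle value.

Go ahead with 1 μM as planned, and rank the clones by that fraction.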